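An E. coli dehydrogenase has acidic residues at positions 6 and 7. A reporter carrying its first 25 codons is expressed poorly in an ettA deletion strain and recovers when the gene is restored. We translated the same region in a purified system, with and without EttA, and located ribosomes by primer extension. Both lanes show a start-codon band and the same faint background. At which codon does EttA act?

Begin with what makes a toeprint. Reverse transcriptase stops when it meets a ribosome, so, roughly:

band intensity ∝ rate of ribosome arrival × time spent at that codon.

A stable stall lengthens the stay and gives a band. Acidic nascent peptides, however, can destabilise ribosomes. Without EttA, a ribosome may leave the codon quickly, probably by falling off. With EttA, it leaves quickly by elongating. Opposite fates can therefore give matching lanes.

To see the site, we must lengthen the stay. EttA-EQ2, with both catalytic Walker B glutamates changed to glutamine, binds ribosomes with an empty E site and cannot hydrolyse ATP to depart. It holds some at initiation, but enough can elongate to be caught at the motif. Since an inhibitor could also create unrelated bands, we need a template lacking the motif. The design follows.

1. Purify EttA and EttA-EQ2, repressing the growth-arresting mutant until induction.
2. Make a second template with residues 6 and 7 changed to asparagine or glutamine.
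3. Translate both templates with buffer, 5 µM EttA or 5 µM EttA-EQ2. Lower the mutant concentration if only an initiation band appears.
4. Mark initiation on each with retapamulin or thiostrepton, and include ribosome-free controls and sequencing ladders.
5. Place each P site about 15–16 nucleotides upstream of its toeprint.
6. Accept only internal bands that vanish on the neutralised template under the same treatment.

An accepted band seen with EttA-EQ2 but absent with buffer suggests a captured unstable complex. A weaker band there with active EttA is compatible with rescue. A buffer band cleared by EttA would instead indicate a rescued stable stall.

Support for this approach is qualitative and narrow, and the P site may fall beside the causal residue, so check with reporter point mutations. Establishing drop-off takes a separate test, such as detecting released peptidyl-tRNA.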